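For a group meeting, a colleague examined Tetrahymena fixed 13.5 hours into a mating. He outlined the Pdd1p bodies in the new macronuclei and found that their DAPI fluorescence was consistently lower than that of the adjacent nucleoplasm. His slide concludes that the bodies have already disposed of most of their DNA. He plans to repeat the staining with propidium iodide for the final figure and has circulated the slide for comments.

The conclusion does not follow, because these DAPI-dim bodies stain strongly with anti-DNA antibody and are probably rich in DNA. The discrepancy is unexplained, so propidium iodide could repeat the error. He should co-stain for Pdd1p and double-stranded DNA with antibodies from different hosts, then compare background-subtracted body-to-nucleoplasm ratios for the DNA antibody and DAPI. Since the evidence is qualitative, he should check that DNase removes the antibody signal and use fluorescence in situ hybridization to see whether a repeated germline-limited element lies inside the bodies.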